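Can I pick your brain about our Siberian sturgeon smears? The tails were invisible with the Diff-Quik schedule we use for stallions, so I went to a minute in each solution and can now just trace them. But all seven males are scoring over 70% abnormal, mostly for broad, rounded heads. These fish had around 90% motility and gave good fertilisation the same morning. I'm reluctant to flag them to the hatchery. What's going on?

I wouldn't flag them. The broad heads are almost certainly a preparation artefact, since the same defect in all seven males doesn't fit that motility and fertilisation. Normal sturgeon heads are slender rods.

My first suspect is the longer staining, because Diff-Quik can swell sturgeon heads even after fixation. Retiming is unlikely to solve it, as dips brief enough to spare the heads barely show tails. Next is swelling before fixation, from slow drying or stray water, which you can avoid with thin, rapidly dried smears and dry equipment.

To tell them apart, take one male and compare an undiluted wet mount under phase contrast with three smears: methanol only, your stallion schedule and the one-minute schedule. If heads broaden with staining time, it's the dyes. If they're already broad after methanol alone, it's the drying or fixation. Any original short-schedule slides will give you a first check today, though even those may be somewhat swollen.

For scoring in brightfield, switch to Spermac, which shows heads and tails together. Fix smears for 5 minutes in the kit's fixative, dry for 15 minutes at 37°C, then give 1 minute each in A, B and C, washing in tap water after each. That schedule is for Russian sturgeon, so check your first slides against unstained cells.

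Alternatively, fix fresh milt about 1:50 in 2% glutaraldehyde, made up in buffer near seminal plasma osmolality (usually under about 100 mOsm/kg, far below stallion media). Handle it in a fume hood. Examine wet mounts under phase contrast, which shows tails without stain. Either way, score 200 cells per male.

Set the current scores aside, and only raise a concern if rounded heads are also common in fresh wet mounts.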